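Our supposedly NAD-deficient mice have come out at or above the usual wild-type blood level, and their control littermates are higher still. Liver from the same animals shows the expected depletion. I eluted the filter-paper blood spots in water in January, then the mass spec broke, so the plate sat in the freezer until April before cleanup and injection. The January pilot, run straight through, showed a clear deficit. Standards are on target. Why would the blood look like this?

The three months as frozen water eluate are the likeliest cause. Both genotypes are high, while the pilot and liver show the deficit, so I wouldn't doubt the model.

1. NAD+ probably formed in the unquenched eluate. Water eluates of untreated paper can double or more even at −20 °C, enough to make deficient blood look normal. Enzymes that survive drying probably make it from related nucleotides, though the route and the size of the rise in mice are uncertain. Any punches left in the wells may also have kept releasing it. Prompt quenching and separation prevent both.
2. The wells may have lost water through the seal. Look for low volumes, especially at the edges, and a similar rise in unrelated metabolites. Screw-capped tubes prevent this.
3. The thawed wells may have been sampled without mixing. Mix and reassay a few.

The quickest useful test is to extract fresh punches from a few mice of each genotype and run them that day beside the old eluates. NAD+ falls on stored paper, so compare both with the pilot. If only the eluates are high, repeat the whole set from the cards, comparing littermates collected together, provided you can validate that card storage. Otherwise, rebleed or rely on the liver and pilot, because the April values can't be reliably corrected.

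Next time, add labelled standard at elution, precipitate immediately with four volumes of cold methanol or two of acetonitrile, and keep the supernatant at −80 °C. That is a much safer place to pause if the instrument fails. Guanidinium-coated cards also help by inactivating enzymes at collection.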